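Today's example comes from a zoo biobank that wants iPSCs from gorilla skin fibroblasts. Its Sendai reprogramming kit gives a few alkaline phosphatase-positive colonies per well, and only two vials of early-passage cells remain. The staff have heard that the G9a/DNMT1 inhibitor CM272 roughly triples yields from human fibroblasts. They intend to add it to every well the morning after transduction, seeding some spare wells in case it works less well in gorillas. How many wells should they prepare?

Before you multiply anything, ask how the factors reach the cells. Sendai supplies them only while it keeps replicating its RNA. In human fibroblasts, CM272 switches on type I interferon response genes, whose job includes stopping such replication. The drug helps the factors bind chromatin, but it cannot reprogram a cell alone. Lose the vector and there is nothing left to enhance. Added after Sendai, it can leave you with no colonies at all, and the spare wells would fail with the rest.

So your first step is to choose. Keep Sendai, omit the drug, and divide the colonies you need by the untreated yield per well. That is your well count. Or keep the drug and change vector, since the human gain belongs to episomal plasmids and lentivirus. Don't count on pretreating and washing out before Sendai. That is untested, and the antiviral genes are already on after two days.

Second, if you change vector, titrate from 200 nM for 48 hours. You want less H3K9me2 relative to total H3, with growth preserved. A little over 300 nM can halve human fibroblast growth.

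Third, treat after plasmid transfection. If integration is acceptable and you use inducible lentivirus, treat for the 48 hours immediately before doxycycline, because the mark recovers within two days.

Fourth, around day 30, divide colonies by cells seeded and compare with vehicle, using the same animal and vector. Look for more colonies on the usual schedule.

Now, the evidence for the Sendai failure is thin, interferon is only its probable cause, and applying it to gorillas is a precaution. You can check by measuring OAS1, MX1 and MX2 after treatment. If they rise, budget zero colonies for the combination and confine it to a pilot of three wells per arm. Vector RNA falling during the first week while cells stay viable would point to antiviral restriction.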